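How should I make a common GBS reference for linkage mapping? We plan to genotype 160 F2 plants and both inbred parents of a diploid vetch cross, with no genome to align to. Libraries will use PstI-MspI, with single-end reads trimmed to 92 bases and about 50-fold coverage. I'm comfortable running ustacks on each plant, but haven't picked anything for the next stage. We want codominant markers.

**Best answer:** You're about to decide which records from different individuals represent the same thing. That kind of matching can fail invisibly in two ways: real entries get left out, or one entry survives under two names and its evidence is divided.

The conventional tool, cstacks, risks the first. It can drop most shared tags, with deep coverage making matters worse, although why is uncertain. Your map would be needlessly sparse. The second arises if both parental alleles enter the reference. Reads then sort to their own allele, an F2 heterozygote appears homozygous at two loci, and you lose exactly the marker you wanted.

To avoid the omissions, let ustacks do the merging too. Pool all the plants' consensus sequences as a mock FASTQ with constant high qualities and unique headers carrying plant IDs. Set `-m 1`, as the records are already loci, and begin with `-M 1` if the parents are closely related, or `-M 2 -N 4` if they are more divergent. Keep tags occurring in half the plants. A parallel cstacks run should find few shared tags that these lack.

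To avoid the splitting, compare the survivors all-against-all with blastn and retain one per group at 98% identity or higher. Align reads to that reduced set, and require about eight per genotype to distinguish heterozygotes.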